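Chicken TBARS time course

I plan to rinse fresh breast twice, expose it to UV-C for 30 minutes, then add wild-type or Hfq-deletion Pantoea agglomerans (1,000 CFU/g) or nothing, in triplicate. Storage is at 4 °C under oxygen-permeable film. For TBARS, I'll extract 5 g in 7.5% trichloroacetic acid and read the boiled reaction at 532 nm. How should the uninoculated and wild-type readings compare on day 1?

I start with what absorbs at 532 nm: mainly the pink adduct of thiobarbituric acid with malondialdehyde, including some released from lipid peroxides during boiling. The assay doesn't sense bacteria directly, so Pantoea would have to change the meat's chemistry to move the reading.

Could it do that in a day? At 4 °C, after a lag, I'd expect a doubling or two at most, leaving a few thousand cells per gram. That is roughly nanograms of bacteria, whereas measurable spoilage chemistry usually needs millions of cells per gram or more. If the inoculum did nothing at all, I'd still see some colour from existing oxidation products and other reactive compounds in the meat.

I do wonder about the 30 minutes of UV-C, which can start lipid oxidation that then continues under permeable film. How much depends on the lamp's dose, but the light penetrates only a thin surface layer, breast is lean, and a 5 g sample is mostly unexposed tissue. Both groups also receive the same treatment before inoculation. To distort this comparison, the exposure would have to differ systematically between them, so with comparable portions and lamp positions I'd expect only a shared rise in baseline. Native bacteria that survive the treatment are likewise common to both groups and unlikely to contribute much in fresh meat this early.

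I therefore expect the uninoculated and wild-type readings to be essentially the same on day 1, both low but above the reagent blank, at roughly a few tenths of a milligram of malondialdehyde equivalents per kilogram. Any bacterial effect should emerge later, after substantial growth, and an early match would not mean that the inoculation had failed.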